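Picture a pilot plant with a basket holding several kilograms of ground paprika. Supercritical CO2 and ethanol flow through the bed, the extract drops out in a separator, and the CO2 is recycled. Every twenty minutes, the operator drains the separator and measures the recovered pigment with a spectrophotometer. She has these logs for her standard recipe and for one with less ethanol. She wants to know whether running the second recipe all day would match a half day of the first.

The height at which an extraction curve levels off can depend on the fluid as well as the plant. That is as true of separator drainings as of bench-top vials. A weaker fluid may stop low, so assuming one fixed pool of pigment can promise too much. It may also climb slowly and almost close the gap. The evidence is divided, so you check with your own paprika.

Follow both recipes for at least twice the standard time. Add up calibrated pigment per gram of feed, and plot it against F, which is flow times time divided by feed mass. Fit Y = A × (1 − exp(−kF)), allowing each recipe its own height A and rate constant k. Then take the yield ratio at the half day and multiply by the weaker recipe's own gain from half day to full day.

Why use F? A big basket may receive little solvent per gram even after hours, so the afternoon could still add plenty. If the weaker curve is already flat, expect about a tenth more, and rerun the residue with the standard fluid to reveal what it missed.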